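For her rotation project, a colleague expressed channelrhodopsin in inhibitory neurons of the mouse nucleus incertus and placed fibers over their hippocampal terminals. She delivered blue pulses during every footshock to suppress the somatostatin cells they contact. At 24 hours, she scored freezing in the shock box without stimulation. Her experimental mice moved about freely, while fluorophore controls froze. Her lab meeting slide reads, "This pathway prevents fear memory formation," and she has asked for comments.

The slide goes beyond the data. Suppressing somatostatin cells during shocks can leave a memory that surfaces when they are suppressed again, and her unstimulated test cannot distinguish that from no memory. This does not hold in every lab's hands, so she needs to try it on her own rig.

She should stimulate again a day after conditioning her next cohort, using the same fibers, wavelength, power and pulses. The schedule is two minutes off, three on and two off, with no shocks. It should run in an unmistakably novel arena as well as the shock box, with order counterbalanced and the unstimulated test last. The shock box alone could mislead, because stimulation may disrupt natural recall there. The arena alone would miss retrieval that also requires the training context.

For each session, she should subtract initial percent freezing from stimulated percent freezing and compare with her identically treated fluorophore controls. She also needs channelrhodopsin mice shocked without stimulation, to exclude a direct behavioral effect.

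If only the paired opsin mice show a reversible rise, in either place, the slide should read, "A fear memory forms, but natural cues retrieve it poorly."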